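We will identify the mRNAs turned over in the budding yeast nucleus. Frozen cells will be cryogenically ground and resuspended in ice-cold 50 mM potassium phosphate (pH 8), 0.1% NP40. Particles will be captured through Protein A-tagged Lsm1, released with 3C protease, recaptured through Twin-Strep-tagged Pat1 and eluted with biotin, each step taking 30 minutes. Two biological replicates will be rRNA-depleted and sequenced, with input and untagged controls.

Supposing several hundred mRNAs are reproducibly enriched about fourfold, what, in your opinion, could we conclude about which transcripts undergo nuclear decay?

Let's start by drawing where our baits work. Yeast has two related Lsm rings that share six subunits. Lsm2–8 is nuclear, binding U6 snRNA and contributing to nuclear RNA decay. Lsm1–7 partners with Pat1 in the cytoplasm, where it binds deadenylated mRNAs and promotes decapping, followed by Xrn1 digestion. By capturing Lsm1 and then Pat1, we select specifically for the cytoplasmic complex.

Could a nuclear pool rescue the interpretation? Pat1 can shuttle, so some nuclear contribution is possible. But we are grinding whole cells, and that pool would have to supply most of the recovered RNA, when both proteins are predominantly cytoplasmic. That is very unlikely. Our input and untagged controls show that enrichment depends on the tagged complex, but say nothing about the compartment it came from.

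We should also ask whether binding happened in the cell. We have no crosslinking, a low-salt buffer and well over an hour of handling, so the complex could exchange onto RNAs with the short A tails and U-rich ends it prefers. Cold slows this, but it could still reshape part of the list. Mixing in distinguishable untagged cells before grinding would measure it. Even authentic binding reports occupancy, which can be high because a transcript lingers before decapping.

So we could conclude essentially nothing about which transcripts undergo nuclear decay. We would have several hundred mRNAs preferentially associated with Lsm1–7–Pat1, most likely deadenylated candidates for cytoplasmic decapping. For the nuclear question, we should change baits to Rrp6, Mtr4 or Trf4 for the exosome route, or Lsm8 and Rat1 for the 5′ route, ideally with UV crosslinking in living cells. We would then deplete the factor rapidly and use metabolic labelling to check that the bound transcripts are actually stabilised.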